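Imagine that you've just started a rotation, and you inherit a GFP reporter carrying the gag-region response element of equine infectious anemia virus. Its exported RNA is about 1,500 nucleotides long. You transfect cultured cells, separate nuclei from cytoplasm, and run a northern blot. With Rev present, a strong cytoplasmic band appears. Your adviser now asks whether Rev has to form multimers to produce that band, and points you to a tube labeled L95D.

Use that tube and your band will probably vanish. What will you have learned? Very little, because L95D breaks two things. It stops Rev from associating with itself, and it disrupts nuclear localization, even though it lies far from the known localization signal. An RNA that tolerates poor multimerization gets stranded too.

So your first and biggest decision is to pick a mutant that reaches the RNA. Align your Rev to locate the residues. You can then attach an SV40 nuclear localization signal to the C-terminus of L95D, just before the stop codon. That protein remains a very poor multimerizer, making it good for asking whether multimers are dispensable. Its localization recovers only partly, so don't interpret a slight dip. Or you can make E109K, with lysine specifically. It goes to the nucleus normally, so a defect is easier to attribute, but it retains enough self-association to miss some dependence.

Second, consider length, counting any retained introns. Longer RNAs tend to lean harder on multimerization, with no universal threshold. With your element, dependence can appear by roughly a kilobase, whereas the env-region element can tolerate about two. To explore this, lengthen your reporter while preserving its protein and its one working element.

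Third, check your tools. Stain for the mutant, and test whether differently tagged copies pull each other down. Confirm that it works on a short transcript and falters on a long one. If neither works, suspect the protein. Add wild type bearing the same signal if you can.

Fourth, blot total, nuclear and cytoplasmic RNA over a range of Rev doses, always beside wild type and no Rev. Stranded RNA probably gets degraded, which flatters a simple ratio. You're looking for a loss clearly greater than the short control's.

Finally, claim only what you tested. This reasoning rests on two mostly overexpressed mutants, length hasn't been disentangled from inhibitory elements, and a surviving band doesn't demonstrate a monomer.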